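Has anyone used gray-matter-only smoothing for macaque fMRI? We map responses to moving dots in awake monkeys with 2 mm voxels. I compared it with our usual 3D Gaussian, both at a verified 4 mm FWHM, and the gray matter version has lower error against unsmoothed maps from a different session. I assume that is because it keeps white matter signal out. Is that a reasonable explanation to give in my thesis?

Macaque cortex is roughly one of your voxels thick, so staying inside it averages far fewer voxels, even at a verified FWHM. Your lower error might just reflect lighter smoothing. To check, put many unit-variance white noise volumes through both filters on each monkey's grid and compute N = 1/output variance. Shrink the 3D Gaussian until the median N in gray matter matches, then rescore, including unsmoothed data. Beating the shrunken Gaussian supports an anatomical explanation. If neither filter beats unsmoothed data, say that yours harmed agreement less.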